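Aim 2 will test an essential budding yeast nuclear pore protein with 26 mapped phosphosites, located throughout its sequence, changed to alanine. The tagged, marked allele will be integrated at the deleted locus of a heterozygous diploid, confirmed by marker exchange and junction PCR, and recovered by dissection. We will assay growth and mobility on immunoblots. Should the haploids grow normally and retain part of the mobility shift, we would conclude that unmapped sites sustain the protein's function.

Reviewer's comment: This inference assumes that many separable changes travel as a unit, although they pass through a cell holding a template for undoing each one. In such a passage some changes can be left behind, probably through recombination with that template or repair from it. Checks on the boundaries of the insert won't register this.

The template here is the diploid's functional allele. A few mapped sites restored from it could account for both the healthy growth and the residual shift, and the applicants would then pursue unmapped sites for no reason. The blot can't decide between these explanations, since even a heavily substituted protein can keep some shift.

The proposal should acknowledge that a multisite allele can lose mutations while successfully replacing the deletion. I ask that the entire gene be sequenced from genomic DNA of the final haploids, drawn from several independent transformants, before any phenotype is interpreted. Reverted positions must be reported as untested. If reversion recurs, the complete allele should go on a centromeric plasmid under its native promoter, be verified again in haploids carrying the deletion, and be compared with wild type on that vector. Even then, normal growth would only leave a role for unmapped sites possible. It would establish that phosphorylation at the 26 confirmed sites is unnecessary in the conditions tested.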